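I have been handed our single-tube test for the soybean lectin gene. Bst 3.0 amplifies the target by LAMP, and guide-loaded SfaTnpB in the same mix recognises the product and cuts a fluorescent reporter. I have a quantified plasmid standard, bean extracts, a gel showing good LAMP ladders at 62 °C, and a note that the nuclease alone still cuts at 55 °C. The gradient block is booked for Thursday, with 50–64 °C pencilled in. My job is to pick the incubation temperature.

What does this tube need in order to light up? Each activated nuclease cuts many reporters, so it needs less amplicon than a gel can show. I can give up a lot of yield to keep the nuclease working, which can put the optimum below both LAMP's usual range and the nuclease's own limit. The pencilled gradient is probably centred about 10 °C too high. From 54 °C upward I should expect ladders without fluorescence.

1. I will treat 55 °C as a ceiling and run the complete mix at 42, 44, 46, 48, 50, 52 and 54 °C, with about 1,000 plasmid copies and matched no-template controls. The lowest two are exploratory brackets.

2. I will rank temperatures by reporter signal above the control. Gels and intercalating dyes would pull me too hot, so a missing ladder rules nothing out.

3. Primers and polymerase can suppress cleavage. I will give the nuclease a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase and with both.

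4. If they inhibit, I will titrate downward, trying primers at a third of their starting concentration and diluting polymerase and the other LAMP reagents by about 30%. I will hold nuclease at 250 nM, guide at 750 nM and reporter at 250 nM.

5. I will repeat the cooler temperatures with that mix and template dilutions down to a few copies per microlitre. The winner must consistently detect the lowest input within a fixed time, with negative controls. Signal strength breaks ties, and if an edge wins I will extend the range.

6. Cooler reactions may misprime more, so I will check soybean extracts and related legumes against qPCR.

I expect to land at 46–48 °C for about 40 minutes. That expectation rests on limited evidence, and my primers may behave differently, so the dilution series decides.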